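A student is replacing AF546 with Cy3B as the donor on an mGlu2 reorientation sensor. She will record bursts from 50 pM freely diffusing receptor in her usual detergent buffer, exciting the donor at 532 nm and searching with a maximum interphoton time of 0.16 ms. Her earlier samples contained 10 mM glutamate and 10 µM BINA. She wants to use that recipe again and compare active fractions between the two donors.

The right dose follows from how photons become bursts.

1. Each detector sees brief flashes from passing receptors on top of a steady background. That background is B = B₀ + qc, where B₀ comes from buffer and detector, c is the ligand concentration, and q is the ligand's count rate per unit concentration at the chosen wavelength and power.

2. The ratio of 10 µM ligand to 50 pM receptor is 200,000. Even a feebly fluorescent ligand can therefore compete with the labeled protein.

3. The search accepts runs of photons spaced by less than 0.16 ms. Its threshold is thus roughly 1/(0.16 ms), or 6 kHz, and B must stay well below that.

4. Because q depends on the excitation wavelength, a new laser line can require a new dose. BINA raises the background at 488 nm, which is why AF488 measurements start at 1 µM. With saturating glutamate, that dose is reported to preserve distinct bursts and full reorientation, although the background observation is qualitative and comes from one setup.

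5. This student excites at 532 nm, where 10 µM BINA works with both AF546 and Cy3B. Changing the dye on the receptor does not change q. She should keep 10 µM BINA and 10 mM glutamate, exactly as planned.

6. A burst of duration T collects, on average, B × T background photons. She should measure B in her routine protein-free blanks and calculate corrected counts = raw counts − B × T for each channel and ligand condition.

7. She can then apply the usual leakage, direct-excitation and detection corrections for the new pair and fit the histogram. The active fraction is the active peak's area divided by the total area of the FRET populations.

8. Different donors can give different efficiencies at the same distance, so she should compare these fractions between dyes and report 10 µM BINA for both.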